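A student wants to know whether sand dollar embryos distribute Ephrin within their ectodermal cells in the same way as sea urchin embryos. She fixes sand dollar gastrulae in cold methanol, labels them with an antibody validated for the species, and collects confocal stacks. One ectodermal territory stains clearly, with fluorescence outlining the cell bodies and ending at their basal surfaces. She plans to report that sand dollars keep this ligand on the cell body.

**1. How can images like these arise?**

An antibody reveals only what survives fixation. In sea urchins, most Ephrin signal lies on cytonemes, fine basal projections up to 15 µm long. Methanol and routine formaldehyde both lose them while leaving the correct tissue stained. Her pattern could therefore reflect either biology or preparation.

**2. How should she prepare the next batch?**

She should fix for 20 minutes in cytoskeleton-stabilizing PEM fixative, which preserves urchin cytonemes. A starting formula is fresh 4% formaldehyde, 100 mM PIPES, 5 mm-free EGTA stock diluted to 5 mM, and 2 mM MgCl₂ at pH 6.8. She should drain off the calcium-rich seawater, add at least 20 volumes at room temperature, and afterward rinse gently in PBS, block and stain. Her images should include at least 15 µm of blastocoel.

**3. How can she tell whether it works in sand dollars?**

The evidence is qualitative and comes from one urchin species, so she should compare fixatives using phalloidin and look for Ephrin on actin-positive threads. Live embryos expressing membrane GFP would show whether projections exist before fixation.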